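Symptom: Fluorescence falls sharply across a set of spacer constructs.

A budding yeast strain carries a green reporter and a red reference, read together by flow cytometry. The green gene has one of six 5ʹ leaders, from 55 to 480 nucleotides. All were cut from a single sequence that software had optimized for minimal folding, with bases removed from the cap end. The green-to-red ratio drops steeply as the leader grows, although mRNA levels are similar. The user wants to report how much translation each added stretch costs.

Such data can arise when a folding optimizer avoids base pairs by skewing composition. This can enrich short cytosine-rich motifs reported to repress yeast initiation. Longer leaders carry more copies, so repression looks like a cost of distance. Trimming also gives each construct a different cap end, which may alter ribosome recruitment. The red reference corrects neither problem.

Rebuild the series, giving priority to the first two steps.

1. Exclude known repressive motifs and upstream start codons everywhere, including fixed ends and junctions. Without a motif list, forbid adjacent cytosines. That shortcut is untested, but removes both implicated motifs.
2. Fix the start codon context and roughly the first 45 nucleotides, about what the initiation complex covers. Add length between them.
3. Mutate and select the longest leader for low pairing and diverse short subsequences until it is almost entirely unpaired. Use a partition function over the whole mRNA, and recheck each shorter version.
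4. Tabulate composition and motif counts against length. Include adenine-rich tracts, which mildly enhance translation and could hide a cost.
5. Design an independent leader at one length, about as similar to the first as shuffled copies are. Agreement argues against quirks, but cannot reveal shared design biases.
6. Put a stable 20-base-pair hairpin far from the cap in one control. Expect a drop of roughly tenfold or more if initiation requires scanning.

Confirm transcript starts and divide reporter protein by its mRNA. Expect to lose about half of translation between 50 and 500 nucleotides, whereas an uncontrolled design can make the fold drop several times larger. This benchmark rests on one yeast reporter in normal growth, and the separate contributions of motifs and cap sequence are unresolved. If the curve is much steeper, plateaus or rebounds, search the added segments for motifs and redesign suspects at constant length before blaming scanning.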